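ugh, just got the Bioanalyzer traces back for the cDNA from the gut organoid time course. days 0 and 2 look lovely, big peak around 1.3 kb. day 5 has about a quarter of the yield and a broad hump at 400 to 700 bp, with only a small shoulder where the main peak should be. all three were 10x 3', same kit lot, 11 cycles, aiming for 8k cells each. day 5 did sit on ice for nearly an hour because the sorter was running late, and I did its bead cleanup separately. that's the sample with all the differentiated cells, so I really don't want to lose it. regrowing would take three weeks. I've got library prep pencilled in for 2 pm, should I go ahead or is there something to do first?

Hold day 5 for a quick check, but I'd probably still make its library today. The likeliest cause is RNA degradation in stressed or dying cells, since differentiated gut cells tolerate dissociation and waiting poorly. A cleanup error is second: it could explain the yield, but less easily the shift to shorter fragments.

1. Before 2 pm, Qubit all three and rerun day 5 on a High Sensitivity chip, within its loading range. A normal repeat points to a measurement problem; the same hump means it's real.
2. Check the sort viability and your cleanup notes. Poor viability supports degradation. Excess beads retain short material, while overdried or lost beads reduce yield. If you kept the supernatant, save it, as lost cDNA may be recoverable.
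3. Only repeat the 0.6x SPRI if there's substantial primer or dimer below about 200 bp. It won't repair degraded cDNA, and you'll lose material. I wouldn't reamplify either.
4. If you have a few ng or more in the standard 10 µl input, proceed with normal fragmentation. Set the index PCR cycles from day 5's own input mass using your kit's table, probably about two more than the others. This uses only a quarter of the cDNA, so freeze the rest.
5. Sequence shallowly first, around 5,000 reads per cell. Compare cell recovery, genes per cell at matched depth, mitochondrial fraction and reads in cells, and check that enterocytes, goblet cells and your other expected types survived.

Days 0 and 2 can go ahead, though cDNA keeps for weeks at −20 °C if you need to delay and prep them together. The 3' assay tolerates some degradation, so day 5 may well be usable, but quality will be confounded with time point.

I'd start backup organoids today. If the differentiated cells are missing, repeat with an earlier time point alongside, and dissociate only once the sorter is ready.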